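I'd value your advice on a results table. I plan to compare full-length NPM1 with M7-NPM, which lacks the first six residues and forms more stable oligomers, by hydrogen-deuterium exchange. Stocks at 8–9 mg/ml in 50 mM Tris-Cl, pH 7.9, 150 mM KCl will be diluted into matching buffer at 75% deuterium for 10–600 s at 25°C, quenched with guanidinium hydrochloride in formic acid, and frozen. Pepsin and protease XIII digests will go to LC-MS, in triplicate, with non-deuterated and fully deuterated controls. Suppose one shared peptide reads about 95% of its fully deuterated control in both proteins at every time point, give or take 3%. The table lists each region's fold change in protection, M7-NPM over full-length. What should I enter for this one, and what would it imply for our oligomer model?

The ratio looks like 1, but both proteins have already reached the ceiling by your first time point. Could that hide a difference? At pH 7.9 and 25°C, unprotected amides exchange in roughly tens of milliseconds, so a segment protected fiftyfold could be essentially fully labelled by 10 s, just like a disordered one. A large difference could therefore be invisible. Resolving it would take subsecond labelling, or colder, lower-pH labelling after checking that the oligomers are unchanged.

Enter "not determinable; fully exchanged by 10 s in both proteins." This region lacks strong protection in either, but whether M7-NPM stabilises it remains open, so it neither supports nor contradicts your model.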